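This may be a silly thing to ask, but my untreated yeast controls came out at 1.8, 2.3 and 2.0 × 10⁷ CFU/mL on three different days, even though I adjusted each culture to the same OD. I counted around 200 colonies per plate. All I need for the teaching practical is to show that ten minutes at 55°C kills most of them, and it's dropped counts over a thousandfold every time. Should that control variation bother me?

No, that's good agreement for three separate days. Your controls are all within about 13% of their mean. Counting 200 colonies gives roughly 7% sampling variation by itself, and ordinary pipetting and culture differences easily explain the rest.

A thousandfold drop means at least 99.9% killing, which dwarfs that spread. Have the students compare each heated sample with an untreated one from the same culture, and run the practical as it is.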